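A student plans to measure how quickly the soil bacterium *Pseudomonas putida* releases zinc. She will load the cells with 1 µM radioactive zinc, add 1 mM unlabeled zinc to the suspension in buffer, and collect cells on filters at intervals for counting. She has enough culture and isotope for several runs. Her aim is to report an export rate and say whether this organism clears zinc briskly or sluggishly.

**Question 1. Suppose the label leaves slowly. Why can she not yet call the organism a poor exporter?**

The unlabeled chase is itself a dose of metal, and the counter cannot see the zinc it adds to the cells. More chase does not always release label faster. In zinc-replete *Cupriavidus metallidurans* lacking its resistance plasmids, initial net tracer efflux in buffer is roughly 40% slower with 1 mM zinc than with 0.1 mM. Overload is the likely reason, perhaps through inhibition of the cells or dilution of the tracer inside them. Slow label loss therefore need not mean little total export. It isn't established that other species show this slowdown, so she should check her own cells.

**Question 2. How should she carry out that check?**

1. Load one batch with tracer and split it, so that both halves start alike.
2. Chase one half with her usual 1 mM zinc and the other with 0.1 mM. The tenfold lower dose is still a hundredfold excess over the tracer.
3. Filter equal samples at the start of the chase and at matching times afterward.
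4. For each half, calculate the fraction retained as cell-associated counts at each time divided by counts at the start.
5. Plot both time courses together and see whether one consistently lies above the other.

The lower dose must still greatly exceed the tracer, because a dose near the tracer concentration may barely chase at all.

**Question 3. What should she do with the two curves?**

If the 1 mM half consistently keeps more label, she should try 0.1 mM first as her working dose. If the curves overlap, or the stronger chase removes label faster, the comparison gives her no reason to change. In either case, she should report a net rate of tracer loss and write the chase concentration beside it.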